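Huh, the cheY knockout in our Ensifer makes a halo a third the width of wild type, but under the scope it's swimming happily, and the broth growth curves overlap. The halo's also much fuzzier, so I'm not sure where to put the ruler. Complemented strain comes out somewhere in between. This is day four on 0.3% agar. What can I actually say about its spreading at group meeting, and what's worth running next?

You can say that the knockout's visible halo reaches about a third of the wild-type width by day four, despite the cells swimming and growing normally in broth. That fits a chemotaxis defect: cells that cannot follow the gradients they create spread diffusely, giving a small, fuzzy halo. Call the complementation partial, and specify which gene you deleted, since in E. meliloti CheY2 controls the motor and CheY1 mainly acts as a phosphate sink.

For the ruler problem, photograph plates under identical dark-field lighting and define the edge as the point where the radial intensity falls to a fixed threshold above background. Check that the difference survives a second threshold. Swimmers may lie beyond the visible edge, so if you want to claim how far the cells travel, plate dilutions of clear agar from several distances outside each halo.

I would run these next, in order:

- Measure radius daily for three independent cultures, with all strains on each plate and matched inocula. Expansion rate is more convincing than one endpoint.
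- Include empty-vector controls and check plasmid retention in cells from the halo edge, if you complemented on a plasmid. Loss or the wrong expression level commonly gives partial rescue. Try a single copy under the native promoter, and suspect polarity on downstream genes if that fails.
- Track swimming cells, because altered speed or turning can also slow passage through agar.
- Run a capillary assay with proline against a buffer control to test chemotaxis directly.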